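Dear student,

Breeders score stunting to find plants that resist a fungus. Yet in Arabidopsis with Verticillium, the least stunted families can be the most colonised, probably because fast developers both keep their height and admit more fungus. Choosing by appearance may select for speed.

Brain imaging has a similar difficulty. Dopamine transporter scans are stretched to a template and scored from a fixed number of bright voxels. Small heads end up with only their brightest core sampled, and read high. In each case, a trait nobody meant to measure helps set the ranking.

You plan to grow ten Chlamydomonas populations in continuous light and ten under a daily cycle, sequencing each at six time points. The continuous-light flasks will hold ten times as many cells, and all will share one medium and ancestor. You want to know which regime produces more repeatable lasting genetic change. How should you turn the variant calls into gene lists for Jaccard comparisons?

Your groups also differ in something that can reach the score by a side route and reorder them. Your counterpart of head size or developmental speed is the number of short-lived variants. Larger populations may hold more competing lineages that surface briefly. Their private genes enlarge the union without adding overlap, so I suspect continuous light could look falsely unrepeatable.

Unlike head size, your nuisance can be removed entry by entry. Tally the time points at which each mutation appears in each flask, and only then collapse to genes. Make one list from everything and another from mutations detected at least twice. Run the comparison on both, since single sightings can account for a whole apparent difference. Frequency thresholds and chance-overlap corrections cannot substitute. Rest your claim on the persistent lists.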